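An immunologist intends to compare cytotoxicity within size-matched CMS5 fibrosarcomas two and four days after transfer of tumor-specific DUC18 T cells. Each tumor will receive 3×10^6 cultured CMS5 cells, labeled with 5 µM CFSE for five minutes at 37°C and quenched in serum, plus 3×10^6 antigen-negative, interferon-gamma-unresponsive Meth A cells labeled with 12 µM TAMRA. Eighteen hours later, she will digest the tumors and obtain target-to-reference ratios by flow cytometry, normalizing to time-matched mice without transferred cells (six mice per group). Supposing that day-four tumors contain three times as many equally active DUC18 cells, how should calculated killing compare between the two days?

Three times as many equally active T cells should kill labeled targets at roughly three times the rate. Unlabeled tumor cells compete for those T cells, but size matching keeps that competition broadly similar on both days. Meth A corrects for injection and recovery, and the time-matched controls account for differences in growth or labeling between the lines.

Because targets are depleted during the 18 hours, the surviving fraction on day four should be approximately the cube of that on day two. For illustration, 20% killing would become about 49%, and 50% would become about 88%. Calculated killing should be clearly higher on day four, though by less than threefold.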